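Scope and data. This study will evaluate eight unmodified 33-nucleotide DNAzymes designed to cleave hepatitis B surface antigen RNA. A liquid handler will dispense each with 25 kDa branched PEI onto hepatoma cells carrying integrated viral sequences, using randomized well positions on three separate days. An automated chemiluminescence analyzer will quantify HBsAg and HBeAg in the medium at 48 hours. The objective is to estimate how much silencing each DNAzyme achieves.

Reference condition. Every plate will include non-targeting 33-nucleotide DNA complexed with PEI at each dose, matched for backbone, strandedness and PEI-to-DNA mass ratio. Such complexes can reduce HBsAg secretion by about half, so an untreated reference could make inactive DNAzymes appear effective on any analyzer. Carrier-only, DNA-only and plasmid-complex wells lack this activity and will not serve as references. Because the expected magnitude has little independent support, only the measured baseline will enter calculations.

Primary endpoint. Specific knockdown will be calculated within each plate and dose as 1 − T/C, where T and C are mean HBsAg concentrations for the DNAzyme and reference. This assumes multiplicative effects, so both will also be reported as percentages of untreated.

Confirmation. A hit must lower its target RNA relative to the reference and retain activity with a second carrier, with uptake verified by fluorescent oligonucleotide. An HBsAg-only decrease confined to PEI will be attributed to the complex. Preserved viability and HBeAg will not count as evidence of specificity, and HBeAg will not be used for normalization unless shown to be stable.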